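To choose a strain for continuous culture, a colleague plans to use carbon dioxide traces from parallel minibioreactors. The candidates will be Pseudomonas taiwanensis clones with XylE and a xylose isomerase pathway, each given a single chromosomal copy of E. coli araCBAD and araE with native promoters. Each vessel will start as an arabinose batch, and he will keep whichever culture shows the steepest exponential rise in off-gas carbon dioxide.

Ranking by slope hides the wait before growth. In this host, even that single araE copy causes long, irregular delays on arabinose and selects cells that have broken the gene, so his winner could be a mutant. Clones given only araCBAD start promptly. Since experience differs between labs, he should run at least two clones of each design at his working arabinose concentration for up to a week, reading time to onset separately from slope. The continuous culture should get an araCBAD clone unless those traces show an advantage for araE.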